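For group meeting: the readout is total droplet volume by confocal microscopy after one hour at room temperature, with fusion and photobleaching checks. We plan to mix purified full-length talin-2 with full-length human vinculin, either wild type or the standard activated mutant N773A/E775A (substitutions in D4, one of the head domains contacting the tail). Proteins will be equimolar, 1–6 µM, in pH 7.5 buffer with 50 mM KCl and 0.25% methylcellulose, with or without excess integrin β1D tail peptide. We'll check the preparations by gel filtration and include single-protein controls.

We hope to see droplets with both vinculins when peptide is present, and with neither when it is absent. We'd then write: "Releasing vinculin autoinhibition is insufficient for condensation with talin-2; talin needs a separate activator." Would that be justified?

The proposed sentence rests on a negative result, namely that activated vinculin fails to form droplets with talin-2 unless peptide is added. Several routes to a misleading result are covered. Gel filtration checks for aggregated preparations, single-protein controls test for independent condensation, and fusion and photobleaching help distinguish droplets from precipitate. Droplets with peptide would also show that the proteins can condense, and be detected, in this buffer within an hour.

What remains is whether the mutant actually reaches talin in an open state. Vinculin's tail is held by more than one contact with the head. N773A/E775A weakens the D4 contact but leaves the major interface with D1, the domain that binds talin. The mutant may therefore open more readily while still spending much of its time closed. Its standard description as activated does not establish that autoinhibition is released at 1–6 µM, in 50 mM KCl and without actin. Low salt and crowding could even favour the closed form, and a clean gel filtration peak would not settle the matter.

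This leaves two explanations for the hoped-for pattern. Talin might need its own activator however open vinculin is. Alternatively, fully open vinculin might capture transiently exposed talin sites and drive condensation, while this partly inhibited mutant needs help from the peptide. Both predict droplets with peptide and none without. Indeed, since wild type and mutant would behave alike, nothing in that pattern would show that the mutations had released anything.

A head-only fragment would remove the inhibition, but it would also remove tail interactions that condensation may require, so a negative result would again be ambiguous. The more informative comparison keeps the protein full length.

As planned, the experiment would justify only "N773A/E775A does not bypass the peptide requirement under these conditions." Before making the broader claim, I would add a full-length vinculin with the D1–tail interface also disrupted, and confirm in the same buffer that it is open, for example by showing that it binds an isolated talin vinculin-binding site about as well as the free head does. If that protein still needs peptide to form droplets, the insufficiency claim is supported for these conditions, with talin activation the likely explanation.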